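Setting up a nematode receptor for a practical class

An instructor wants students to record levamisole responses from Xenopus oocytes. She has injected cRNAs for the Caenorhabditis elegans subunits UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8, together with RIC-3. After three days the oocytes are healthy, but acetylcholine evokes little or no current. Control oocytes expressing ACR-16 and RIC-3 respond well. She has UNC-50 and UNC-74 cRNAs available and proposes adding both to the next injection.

These five subunits form the heteromeric levamisole receptor, whose established accessory set is RIC-3, UNC-50 and UNC-74. The instructor has supplied only one of the three, and she should add the other two together as proposed.

Combining helpers calls for caution when a silent homomeric receptor is being screened against candidates such as NRA-2, NRA-4 and EMC-6. There, proteins that help individually can suppress current in a pool, so each is added to RIC-3 separately. Here the requirements are already known, and robust expression depends on the complete set. Dividing it would spend oocytes on groups expected to respond poorly.

She can proceed in the ordinary way.

1. Check the concentration and integrity of all eight cRNAs, since one degraded component can greatly reduce expression.
2. Combine the five subunit cRNAs in equal amounts with RIC-3, UNC-50 and UNC-74, using the quantities in an established protocol for this receptor.
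3. Inject healthy, defolliculated oocytes with up to 50 nL each. Prepare enough spares to cover losses during incubation and student handling.
4. Inject some oocytes from the same batch with ACR-16 and RIC-3 as a positive control, and leave others uninjected as a negative control.
5. Incubate for about three days, changing the medium and removing damaged cells daily.
6. Clamp at about −60 mV and apply 100 µM acetylcholine. Wash until the trace returns to baseline, and then apply 100 µM levamisole. Both should evoke inward currents in oocytes given the full mix.
7. Repeat with a second batch before the class, and schedule the class injections to allow the same incubation time.

If responses remain weak while the positive control works, she should recheck the clones, remake any doubtful cRNA and allow another day or two for expression. All three accessory proteins should stay in the mix throughout this troubleshooting.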